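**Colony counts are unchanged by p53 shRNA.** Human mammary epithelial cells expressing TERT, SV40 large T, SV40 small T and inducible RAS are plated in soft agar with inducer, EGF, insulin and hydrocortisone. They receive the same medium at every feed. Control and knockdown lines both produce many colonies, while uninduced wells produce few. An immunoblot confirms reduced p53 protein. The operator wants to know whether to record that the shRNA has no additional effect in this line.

Record the result as it stands. Continuous supplements can hide a knockdown effect when the controls have working p53, and omitting EGF, insulin and hydrocortisone for the first three days in agar can then uncover it. These cells, however, express large T, which binds and inactivates p53. Both lines already lack that restraint, so similar counts are expected and withdrawal is unlikely to help. Keep the normal feeding schedule and report no added effect in a large T background. This result does not address p53 loss in cells with an intact pathway.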